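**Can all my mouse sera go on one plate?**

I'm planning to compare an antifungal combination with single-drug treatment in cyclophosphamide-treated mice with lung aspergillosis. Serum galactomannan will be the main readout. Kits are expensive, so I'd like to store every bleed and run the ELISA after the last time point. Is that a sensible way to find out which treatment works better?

**Best answer:** Batch the later bleeds, but read baselines first. Some catheterized, immunosuppressed rabbits on antibiotics have an index above 3 before inoculation that never shifts, leaving their response uninterpretable. That knowledge is anecdotal and may not carry over to mice, so check yours.

Within your blood-volume limits, test on arrival and after immunosuppression, since nobody has pinned down where the signal originates. Reject mice above 3 and retest weaker positives. Subtracting a high baseline afterward would make a flat trace mimic complete suppression. Spend the extra wells, and inoculate only mice you know are negative.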